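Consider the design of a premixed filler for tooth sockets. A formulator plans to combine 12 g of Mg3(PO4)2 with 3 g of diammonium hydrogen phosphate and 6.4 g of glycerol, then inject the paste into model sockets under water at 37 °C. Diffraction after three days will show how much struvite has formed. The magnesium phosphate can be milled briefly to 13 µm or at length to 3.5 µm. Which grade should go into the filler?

Surface area suggests the finer grade, but in this paste it yields only about a tenth as much struvite. Dittmarite roughly triples, residual Mg3(PO4)2 does not fall, and injection takes more than twice the force. Even the coarse grade gives some dittmarite and leaves about two fifths residual powder.

Dittmarite contains one water of crystallisation against six in struvite, and a shortage of water during setting is its most likely origin. Fine particles could promote it by obstructing the entry of water, or long milling could produce a more reactive powder that forms it even where water enters readily.

Fines are useful as a minority component. Dividing the 12 g into 9 g coarse and 3 g fine costs some struvite, improves cohesion and cuts fresh injection force to around a third. That force climbs four- to fivefold over a month, so it must be measured in the final syringe at the intended age. Larger shares of fines suit cases where cohesion outranks both struvite and injectability.

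For this filler, choose 13 µm powder, replacing one quarter with fines if the fresh paste must inject easily.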